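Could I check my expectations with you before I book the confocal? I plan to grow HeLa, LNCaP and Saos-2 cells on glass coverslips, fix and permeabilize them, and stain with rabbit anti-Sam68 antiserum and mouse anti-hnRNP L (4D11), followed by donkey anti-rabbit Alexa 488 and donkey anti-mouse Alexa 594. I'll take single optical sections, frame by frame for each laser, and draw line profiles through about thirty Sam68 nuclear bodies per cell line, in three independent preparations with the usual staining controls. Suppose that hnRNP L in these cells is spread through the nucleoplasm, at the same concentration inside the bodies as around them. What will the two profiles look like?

I'll start with sizes. Sam68 bodies are roughly 0.3 to 1 µm across, while a good confocal resolves about 0.25 µm laterally and 0.7 µm axially. Blurring will widen the smaller bodies and reduce their contrast, but they should remain clear peaks. A uniform hnRNP L concentration stays uniform when blurred, so the optics won't create a red peak.

Could the bright green signal leak into red? If a body is roughly five times brighter than the nucleoplasm, a few percent of leakage might make a small bump. However, with separate frames, the red image is excited at around 561 or 594 nm, where Alexa 488 absorbs almost nothing. Both secondaries come from donkey and shouldn't recognize each other, and the single-primary controls would expose any cross-reaction. I don't expect a false peak, provided the detectors aren't saturated.

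Could antibody fail to reach the centre and produce a false dip? An IgG is about 10 to 15 nm across, and even diffusing a hundred times more slowly than in water, it crosses a body in seconds, against an incubation of an hour or so. Strong exclusion would need an unusually tight fixed mesh, which I have no particular reason to expect.

The surroundings matter a little more, because these bodies often lie beside nucleoli, which contain little hnRNP L. A line running into a nucleolus will show red falling on that side, so I'd draw lines with ordinary nucleoplasm on both flanks where possible.

I expect a distinct Sam68 peak, roughly 0.4 to 1 µm wide, above its diffuse nucleoplasmic signal, and an hnRNP L trace that continues through the body at the surrounding level, with only noise and fine texture. Averaged over thirty bodies, its inside-to-outside ratio should be close to one in all three lines. The bodies may look yellow in the merge, but that reflects overlap without enrichment. I'd book the confocal.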